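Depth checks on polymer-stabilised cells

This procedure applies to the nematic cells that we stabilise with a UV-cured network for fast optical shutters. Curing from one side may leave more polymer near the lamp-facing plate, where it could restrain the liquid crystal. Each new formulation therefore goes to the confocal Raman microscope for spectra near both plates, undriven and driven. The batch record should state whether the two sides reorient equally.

1. Select two bands of the liquid crystal host, one sensitive to orientation (S) and one insensitive (N), both clear of polymer peaks. In a 5CB host, start with 1605 and 625 cm⁻¹. A polymer band is an unsuitable reference because it is distributed differently.
2. Rotate the polarisation on an aligned, untwisted host sample. Accept N only if it stays level, since any orientation dependence biases the result.
3. Use a coverslip window and a small pinhole, so that the two sides are distinguishable.
4. Collect both bands together at each position and drive state, polarised along the rubbing direction.
5. Calculate R = (S_off/N_off)/(S_on/N_on). This step matters most. Driving the cell changes its refractive index and hence its focus, so plain off/on ratios can differ between sides that reorient equally. N experiences the same optical change and removes it.
6. Record unequal reorientation only when R differs beyond its uncertainty, counting the noise in N. Otherwise write "no difference resolved", because a very thin restrained layer could go unseen.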